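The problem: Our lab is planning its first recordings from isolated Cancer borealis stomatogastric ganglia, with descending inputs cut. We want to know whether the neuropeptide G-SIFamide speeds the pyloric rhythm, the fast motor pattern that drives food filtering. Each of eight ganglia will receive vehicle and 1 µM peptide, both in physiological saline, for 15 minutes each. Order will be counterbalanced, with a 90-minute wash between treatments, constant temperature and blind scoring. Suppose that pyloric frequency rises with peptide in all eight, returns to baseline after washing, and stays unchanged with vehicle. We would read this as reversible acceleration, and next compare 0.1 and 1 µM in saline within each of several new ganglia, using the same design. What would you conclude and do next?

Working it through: Could all eight ganglia speed up without the peptide being responsible? I know that cutting descending inputs usually slows or stops the pyloric rhythm, and that activity can drift afterwards. But drift would follow elapsed time, whereas this rise follows the peptide in either order and disappears on washing. Spontaneous recovery would hardly do that eight times.

Warming also speeds this rhythm, but temperature is constant. Switching solutions could disturb flow or bath level, yet vehicle involves the same switch and changes nothing. Both treatments are in saline, so there is no unmatched solvent, and counterions accompanying a micromolar peptide should be negligible in a buffered bath. Blind scoring takes care of hopeful burst counting.

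I wonder about carryover, since modulators can outlast their application. Here frequency returns to baseline, and ganglia given vehicle second show no change, so 90 minutes looks adequate for what we measure. Hidden desensitization could matter more when each ganglion gets two doses. Still, the long wash works against it, and counterbalancing keeps it from consistently favouring either concentration.

The peptide might act through gastric mill neurons or surviving terminals of the cut inputs instead of directly on the pyloric pacemaker. Our recordings would not settle that. But either route is still reversible acceleration by the peptide, and we are making no claim about its target cell or its natural release.

Might the next comparison mislead us? The lower dose could be below threshold, or both could be near saturation, but either outcome would be an informative answer about these two applied concentrations. Comparing within ganglia handles the large differences between animals, and repeating 1 µM shows whether the new preparations respond at all, so a blank result at 0.1 µM would be interpretable.

With eight consistent, reversible responses, I would be quite confident that 1 µM G-SIFamide speeds the pyloric rhythm in this isolated preparation. I would go on to compare 0.1 and 1 µM in new ganglia with the design unchanged.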